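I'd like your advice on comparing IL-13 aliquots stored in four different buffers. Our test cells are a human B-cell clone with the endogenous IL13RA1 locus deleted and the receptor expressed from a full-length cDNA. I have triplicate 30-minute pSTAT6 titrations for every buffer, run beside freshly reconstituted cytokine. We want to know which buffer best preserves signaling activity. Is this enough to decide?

Yes, use your pSTAT6 curves. A later readout becomes necessary when ranking donors by function, because their differing amounts of truncated IL-13Rα1 can sustain phosphorylation while weakening gene induction. Your single clone makes only the full-length receptor, so that cannot distort this comparison.

Subtract the unstimulated signal, fit four-parameter logistic curves, and confirm that their slopes and plateaus are comparable. Calculate the percentage of activity retained as 100 × fresh EC50 / stored EC50. Choose the buffer with the highest value, repeating any comparison too close to separate from assay variation.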